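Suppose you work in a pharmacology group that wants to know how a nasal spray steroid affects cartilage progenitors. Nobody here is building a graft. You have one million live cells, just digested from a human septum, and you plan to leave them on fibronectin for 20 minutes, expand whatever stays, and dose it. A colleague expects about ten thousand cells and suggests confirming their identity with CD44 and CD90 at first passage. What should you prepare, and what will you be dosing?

You may well be dosing about half of the original population. Your colleague has assumed that only progenitors stick, at around one cell in a hundred, but fibronectin is much less selective with septal cells.

Start with the arithmetic. Multiply live input by 0.55, and you get 550,000 cells, some fifty times his estimate. Allow anywhere from 35 to 70 percent. At 5,000 cells per square centimetre, the top end needs 140 square centimetres, so have two T75 flasks ready. Staining for the receptor subunit CD49e will not improve the forecast, because it can be almost undetectable while cells attach in abundance.

Next, find out what you really caught. Pool the liquid and washes, count them, and take that away from your input. Any cell lost in a pipette looks attached in this sum, so count some microscope fields as well.

Now comes the part that matters most. Grow three populations, the attached, the unattached and some original digest, and examine them at the same passage. Stain before culture as well as after. You will probably see CD44 and CD90 climb in all three, which means your colleague's identity test would pass any of them.

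Then ask what the cells can do. Push each population towards bone, fat and cartilage, and measure type I and type II collagen RNA, because accounts conflict on the collagens and on how versatile unattached cells are. Measure glycosaminoglycan and stain the matrix after three weeks in alginate. So far, attached cells have shown no edge over unsorted ones in matrix or overall growth.

If your question is about cartilage cells generally, dose the unsorted digest. If it really concerns progenitors, first isolate clones at low density and show that they keep dividing. And remember that the evidence is slim and other laboratories' findings are mixed, so test these expectations on several donors of your own.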